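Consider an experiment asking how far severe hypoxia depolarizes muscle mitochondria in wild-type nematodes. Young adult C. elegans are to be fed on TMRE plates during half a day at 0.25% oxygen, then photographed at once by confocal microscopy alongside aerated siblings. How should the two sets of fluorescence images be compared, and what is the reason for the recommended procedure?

Total fluorescence is usually read as potential, but after severe hypoxia it includes puncta, nearly all coinciding in muscle with mitochondrial protein aggregates. Their occurrence is established, but the reason they stain is not. They may bind dye or remain polarized, so either keeping or removing them could mislead. Count them blind and, if they are common, compare intensities with and without them under identical settings. If the conclusion changes, collapse ordinary staining in hypoxic animals with FCCP. Persistence supports excluding the puncta. Disappearance may mean real signal, so report both results and leave the change unresolved.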